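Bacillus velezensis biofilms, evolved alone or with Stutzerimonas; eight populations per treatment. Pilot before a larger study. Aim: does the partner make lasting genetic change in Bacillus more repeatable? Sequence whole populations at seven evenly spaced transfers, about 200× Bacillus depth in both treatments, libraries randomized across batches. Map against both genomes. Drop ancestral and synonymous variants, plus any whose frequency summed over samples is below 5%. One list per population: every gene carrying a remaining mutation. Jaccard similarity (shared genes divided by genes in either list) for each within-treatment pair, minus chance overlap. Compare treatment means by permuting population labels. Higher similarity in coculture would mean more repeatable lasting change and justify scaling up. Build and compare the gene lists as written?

My first worry is that the partner could distort variant calling, but you have matched Bacillus depth, mapped against both genomes and randomized batches, which covers the obvious routes. Longer gene lists overlap more by accident, and you subtract that. The pairwise similarities aren't independent, but permuting whole populations respects their dependence.

Now let me follow a mutation through the filter. Suppose it reaches 8% at the second sampled transfer and then disappears. Its summed frequency clears 5%, so its gene goes on the list, with exactly the same weight as one whose mutation sweeps and stays fixed. Even 1% at five samples qualifies, and that's only two reads each time. So the list records where mutations ever appeared, whereas you're asking about change that lasts.

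Would that wash out between treatments? I can't see why it must, since the partner could alter lineage turnover. Imagine the same early mutants rising in every coculture, then being displaced by different winners in each. Similarity would be high although the lasting changes differed. Conversely, identical winners could be buried under many unrelated transients. Subtracting chance overlap won't fix either case, and the permutation test would just give you a valid comparison of the wrong quantity.

Those are only possibilities, but either could reverse your decision to scale up. Fortunately, the seven time points already provide what you need to tell them apart.

So I wouldn't build the lists as written. Fix a persistence rule before looking at the treatment comparison, for example including a gene only if it carries a mutation at 10% or more in both of the last two samples, about twenty reads each. Then run the same chance-corrected Jaccard comparison and permutation on those lists, and base the larger study on that result.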